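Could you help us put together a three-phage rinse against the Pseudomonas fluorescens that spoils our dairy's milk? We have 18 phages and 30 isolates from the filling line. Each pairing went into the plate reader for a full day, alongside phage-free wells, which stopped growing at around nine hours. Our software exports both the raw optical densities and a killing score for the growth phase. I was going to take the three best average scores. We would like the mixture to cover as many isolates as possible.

Curves like yours record the balance between bacterial growth and lysis, and phages tip that balance at different times. Some let a culture grow normally and bring it down only after the phage-free wells have plateaued. A growth-phase score gives those phages almost no credit, so your software could put the broadest candidate near the bottom. Rebuild the coverage table before choosing the mixture.

1. Export the raw readings. For any repeats, infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, and read every 15 minutes.
2. Integrate every curve from infection to 24 hours. This is the step that matters most. Divide each infected area by the area for the same isolate without phage to obtain R.
3. Mark an isolate as covered when R is below 0.8, after checking that your controls do not vary that much on their own.
4. In another column, record when the ratio of accumulated areas first drops below 0.8. That is your measure of speed.
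5. Compare these calls with those obtained by stopping at stationary phase. Plot the disagreements to tell late lysis from early killing followed by regrowth. If infected wells are still losing ground to controls at the last reading, try a longer run.
6. Find the trio that together covers the most isolates, keeping slow phages eligible. The three best averages might all hit the same isolates. Sequence the contenders early and drop temperate ones.
7. Confirm hits by plating dilutions of purified phage, because crude lysates can carry other antibacterials. If plaques are missing, try 0.3% top agar, since jumbo plaques can be invisible at 0.5%.

The evidence for late lysis is narrow, resting on related jumbo phages of P. aeruginosa. Step 5 will show whether it matters in your collection. You will still need to test the finished rinse under dairy conditions.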